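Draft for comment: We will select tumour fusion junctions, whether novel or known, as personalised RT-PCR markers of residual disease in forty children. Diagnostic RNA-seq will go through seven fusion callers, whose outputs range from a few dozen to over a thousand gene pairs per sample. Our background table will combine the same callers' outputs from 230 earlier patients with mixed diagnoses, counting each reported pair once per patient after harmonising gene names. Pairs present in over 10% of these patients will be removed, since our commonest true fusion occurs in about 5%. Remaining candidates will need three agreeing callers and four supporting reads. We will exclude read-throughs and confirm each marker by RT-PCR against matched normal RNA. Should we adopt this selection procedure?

A marker can fail here by being false or by being discarded when it is real. False markers look well covered. Callers can share mistakes, but RT-PCR tests the junction independently, while matched normal RNA and the read-through exclusion deal with normal transcripts. Harmonising names and counting once per patient also prevent duplicate calls from inflating the background.

That leaves wrongful removal. A 10% cutoff seems safely above 5%, and sampling alone is unlikely to close the gap: you would expect about twelve carriers among 230 patients, and removal requires twenty-four.

However, those percentages measure different things. The 5% counts patients who truly carry a fusion, whereas the table counts anyone for whom any caller reported that gene pair, however weakly. A caller producing over a thousand pairs per sample will dominate it. Your commonest fusion would need stray calls in only about a dozen more patients to disappear, even from a child with hundreds of supporting reads and seven agreeing callers.

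Would stray calls land on real pairs? If they were scattered randomly, hardly ever. But they cluster in highly expressed and repetitive genes, and I know that real childhood cancer partners, such as IGH and DUX4, fit that description. Some callers also relax their thresholds for known fusions. Counting by gene pair then lets unrelated junctions count against a child's genuine one. Your consensus rule and PCR come afterwards, so neither could recover it or reveal the loss.

Requiring comparable evidence in the background should largely fix this. Artefacts that regularly convince three callers would still be removed, while those reported by only one already fail your candidate rule. I am confident the mismatch exists, although whether it would cost any of these forty children a marker remains a risk.

Adopt the procedure only after rebuilding the table so that a patient counts towards a pair when three callers and four reads support it. Before freezing that table, check that none of the clinically confirmed fusions among the 230 patients crosses the cutoff, and exempt any that do.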